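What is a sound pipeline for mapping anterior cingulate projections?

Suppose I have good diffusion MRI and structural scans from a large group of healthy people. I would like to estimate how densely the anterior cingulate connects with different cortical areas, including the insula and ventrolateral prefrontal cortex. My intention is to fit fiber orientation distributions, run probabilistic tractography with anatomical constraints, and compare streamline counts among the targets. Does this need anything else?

Best answer: Your two lateral targets lie across the cingulum, forceps minor and anterior thalamic radiation from your seed. Those front-to-back bundles dominate the orientation distributions and steer streamlines away, so your counts may miss real connections.

Do an ordinary run first. If lateral streamlines are rare and the intervening orientations are mostly anterior–posterior, correct them as follows.

On a template, take the coronal slice at the cingulate sulcus's anterior tip. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface, build a square above it, and extend that equally forward and backward into a cube. Keep its white matter, avoiding poorly aligned edges.

Align everyone's voxels and orientations, and sample a few hundred common directions. Compute the between-person standard deviation for each voxel v and direction d. In native space, set F′(v,d) = F(v,d)/SD(v,d), giving weak but reproducible directions more weight. Track again without changing settings.

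Look for selective lateral gains along tracer-supported routes. The evidence is thin and does not cover multi-tissue deconvolution, so publish both sets of counts.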